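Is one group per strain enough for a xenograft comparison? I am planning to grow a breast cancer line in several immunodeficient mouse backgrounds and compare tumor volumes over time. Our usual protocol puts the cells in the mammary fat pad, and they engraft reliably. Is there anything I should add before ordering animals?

Use two groups per strain, randomizing mice to fat pad or subcutaneous flank with sex, age, cell preparation and dose matched. Neither location exposes every host effect. The same breast line can show Rag1-null background differences only subcutaneously, while a stromal gene matters detectably only in the fat pad. Evidence beyond that line is thin, so pilot yours in both. Analyze log volume, test the strain-by-site interaction and report ratios with confidence intervals per site. If strains look equal somewhere, claim that only for that site, dose and time.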